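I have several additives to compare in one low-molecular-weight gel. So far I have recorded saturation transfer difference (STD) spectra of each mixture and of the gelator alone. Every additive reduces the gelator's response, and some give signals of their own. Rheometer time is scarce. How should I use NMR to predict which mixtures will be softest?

Rank them by dissolved gelator, because its STD can decline whether stiffness rises, falls or holds steady. Fibres can expand their capacity, so even bulky additives that exchange may be joining them. Keep total gelator constant and integrate fully relaxed proton spectra against a coaxial standard. More gelator in solution points towards softening. Then seek broad additive peaks in wet-gel carbon-13 cross-polarisation magic angle spinning spectra. Those peaks, additive STD and less dissolved gelator together flag possible stiffening. These rules are not widely tested, so verify both extremes on the rheometer.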